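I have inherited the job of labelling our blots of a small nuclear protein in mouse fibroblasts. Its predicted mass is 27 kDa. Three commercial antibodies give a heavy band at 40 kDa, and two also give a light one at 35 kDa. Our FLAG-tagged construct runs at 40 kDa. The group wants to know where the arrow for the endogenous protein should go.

A band forms wherever an antibody finds enough of something it binds, so an abundant bystander can outshine a scarce target. If these antibodies were raised against overlapping regions, all three could recognise the same bystander. FLAG can also slow a protein more than its mass predicts, bringing our standard level with the wrong band. I therefore have to test 35 and 40 kDa separately.

I will map the immunogens and add an antibody against an unrelated region. Then I will run tagged, untagged and empty-vector transfections together, probe for the protein itself, and take the untagged product as my reference.

The comparison that matters most is knockout or knockdown against equally loaded parental lysate, with every antibody. I will confirm the depletion myself, since a listed knockout can still make full-length transcript.

The arrow goes on the band that weakens throughout, appears with antibodies to unrelated regions and matches the untagged product. That may be the light one, although being lower proves nothing. Until then, I will label apparent sizes only.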